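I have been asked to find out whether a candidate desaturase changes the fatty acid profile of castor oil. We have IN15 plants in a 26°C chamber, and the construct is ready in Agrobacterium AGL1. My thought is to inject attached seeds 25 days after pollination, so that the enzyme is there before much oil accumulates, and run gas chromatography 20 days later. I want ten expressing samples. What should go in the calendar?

I should inject at about 40 days instead. Seeds injected at 20–30 days nearly all abort within 20 days, so my head start would leave almost nothing to analyse. Even at 40 days I will lose half or slightly more. Assuming 40% survive and 60% of those express, ten final samples take about 42 fruits. One late harvest could also miss activity, since an early rise in a trace fatty acid can disappear. I will tag extra flowers and harvest 5, 10 and 20 days after injection, each time with age-matched empty-vector controls.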